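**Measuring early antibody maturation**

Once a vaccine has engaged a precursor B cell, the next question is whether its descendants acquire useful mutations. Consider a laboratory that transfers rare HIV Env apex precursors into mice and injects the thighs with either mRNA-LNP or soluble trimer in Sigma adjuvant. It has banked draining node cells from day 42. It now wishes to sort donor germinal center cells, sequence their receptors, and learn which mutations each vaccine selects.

Such sequences come only from precursors that were first recruited. Intramuscular delivery of this protein formulation may recruit almost none, falsely suggesting that the trimer cannot support maturation. The same dose can prime intraperitoneally. Therefore, give a new cohort 10 μg of adjuvanted trimer intraperitoneally, confirm specific donor cells in splenic germinal centers on day 8, and sort from the remaining animals' spleens on day 42. Keep intramuscular protein as a route control, since the effect is documented for only one formulation. Mutation differences from mRNA then reflect entire regimens.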